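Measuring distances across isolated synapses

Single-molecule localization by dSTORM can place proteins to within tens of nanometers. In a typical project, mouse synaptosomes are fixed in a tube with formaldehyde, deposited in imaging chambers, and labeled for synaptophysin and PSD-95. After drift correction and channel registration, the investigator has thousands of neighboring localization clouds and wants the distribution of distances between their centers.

Two particles stuck together in a tube can look like one synapse, even at nanometer resolution. Formaldehyde promotes such sticking, including after a short, chilled fixation with a glycine quench. Some measured distances may therefore span unrelated particles, and rejecting big clusters will not remove them.

Change the fixative to ethylene glycol bis(succinimidyl succinate), known as EGS. Add fresh stock in dry DMSO to synaptosomes in amine-free PBS, reaching 2–2.5 mM. Ten minutes later, permanently stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Rest the suspension on polylysine-coated glass for an hour. Opposite charges hold the particles through staining, so neither spinning nor chemical attachment is required.

Synaptosomes also aggregate before fixation, so work promptly and pellet sparingly. Before measuring distances, process a mixture of two separately dyed aliquots and look for objects carrying both dyes. This check matters because the advantage of EGS rests on qualitative evidence of dispersion, and the frequency of remaining aggregates is unknown. Better structural preservation has not been established.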